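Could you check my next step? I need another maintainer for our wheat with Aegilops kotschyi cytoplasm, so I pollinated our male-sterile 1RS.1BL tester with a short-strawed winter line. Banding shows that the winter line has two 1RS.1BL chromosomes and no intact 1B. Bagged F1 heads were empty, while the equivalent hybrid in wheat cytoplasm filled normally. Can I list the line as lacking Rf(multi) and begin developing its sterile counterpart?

Yes, go ahead. Empty F1 heads can mislead when the pollen parent contributes a 1BS arm, because a working Rf(multi) may fail in that generation and then restore normally after a backcross to the maintainer. Your banding rules that out. Rye 1RS has replaced both copies of 1BS, so the winter line has no Rf(multi) locus to pass on, and sterility is the expected outcome. Record it as lacking the gene and start the conversion, using it as the recurrent pollen parent and bagging heads each generation as you normally would.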